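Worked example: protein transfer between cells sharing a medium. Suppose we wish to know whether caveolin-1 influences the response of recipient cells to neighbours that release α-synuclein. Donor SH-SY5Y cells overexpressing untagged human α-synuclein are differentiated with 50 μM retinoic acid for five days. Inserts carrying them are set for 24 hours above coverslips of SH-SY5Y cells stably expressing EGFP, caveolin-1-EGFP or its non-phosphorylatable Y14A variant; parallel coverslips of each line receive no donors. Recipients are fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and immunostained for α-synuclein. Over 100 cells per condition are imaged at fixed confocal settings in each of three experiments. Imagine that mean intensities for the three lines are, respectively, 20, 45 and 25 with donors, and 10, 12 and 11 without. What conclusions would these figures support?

A recipient cell begins with some α-synuclein of its own, which the antibody cannot distinguish from donor protein. Could that explain the differences between lines? Without donors, the lines read 10, 12 and 11. A baseline spread of two units cannot account for the 25-unit gap seen with donors, and these controls also cover any constant background from the EGFP constructs.

Once the insert arrives, the cell spends 24 hours bathed in donor secretions, possibly with some residual retinoic acid. It could respond by making more of its own α-synuclein. To explain the result entirely, however, this fairly long-lived protein would have to nearly quadruple within a day, with a much smaller response in the other lines sharing the same exposure. Some contribution is possible, but it is a less economical explanation than acquisition from overexpressing neighbours, and it would still be a caveolin-dependent response to donors.

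Throughout that period, the cell also degrades and releases protein, until fixation stops both processes. The image therefore records net accumulation, which is an appropriate measure of the response, although it gives no entry rate.

Subtracting each baseline leaves increases of 10 for EGFP, 33 for caveolin-1 and 14 for Y14A. Given comparable construct expression, the figures support the conclusion that caveolin-1 overexpression enhances donor-induced α-synuclein accumulation roughly threefold, and that most of this enhancement requires tyrosine 14. Transfer is the likeliest source. Proving that origin would take labelled donor protein, and the mutant alone does not prove that phosphorylation is the relevant property of the residue.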